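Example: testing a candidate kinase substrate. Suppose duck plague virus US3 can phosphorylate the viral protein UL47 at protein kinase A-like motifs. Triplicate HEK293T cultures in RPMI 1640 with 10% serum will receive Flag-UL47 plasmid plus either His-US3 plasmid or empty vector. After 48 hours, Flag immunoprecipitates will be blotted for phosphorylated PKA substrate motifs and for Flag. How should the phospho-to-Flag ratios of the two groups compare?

I first ask what separates the two groups besides US3. They share the cells, medium, serum and UL47 construct, and empty vector balances the added DNA. Co-expressing a kinase could change how much UL47 is made or recovered, but dividing by Flag in the precipitate corrects for that within the blots' linear range. The immunoprecipitation also removes most host proteins that the motif antibody would recognise.

Would phosphorylation by the cells' own kinases cancel? Endogenous PKA could act on these motifs in both groups, so I wouldn't insist on a blank control. To erase the difference, it would have to fill nearly all the detectable sites already. That seems unlikely for an overexpressed protein with phosphatases active and no deliberate cAMP stimulation. As a rough illustration, a rise from 10% to 50% occupancy still gives a fivefold difference. The background might not cancel exactly if US3 also stimulates host kinases, but that would push in the same direction. It would limit a claim of direct phosphorylation without reversing the prediction.

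I also wonder whether human cells could mislead me about two duck virus proteins. Plasmid expression bypasses any need for infection, and the kinase and substrate are supplied together in cells with ample ATP. Failure would require something like an essential duck-specific partner, and I have no reason to invoke one when recognition depends largely on the local motif and US3 is assumed capable of the reaction. The extent of phosphorylation in infected duck cells is a separate question from this comparison.

I therefore expect a higher phospho-to-Flag ratio with His-US3 than with empty vector, measured at the Flag-UL47 band. The control should show a weak or undetectable basal signal, and the size of the increase will depend largely on that baseline.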